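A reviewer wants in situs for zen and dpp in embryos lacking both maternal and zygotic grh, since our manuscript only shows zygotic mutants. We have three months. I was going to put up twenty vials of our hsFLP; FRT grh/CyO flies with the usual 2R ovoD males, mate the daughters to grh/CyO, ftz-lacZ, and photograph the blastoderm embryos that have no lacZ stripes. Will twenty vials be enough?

No number of vials will be enough, because grh animals die over that ovoD chromosome. An insertion in grh is the probable, though unmapped, cause.

Use males with ubi-GFP on the same arm and FRT as your allele. Give the larval offspring a 37°C shock lasting one to two hours, and repeat it the next day. Mate the grh/GFP virgins to your heterozygous males, then select embryos with no fluorescence before fixation. These derive from mutant clones, as heterozygous germlines load all their eggs with GFP. Unshocked mothers should give essentially no dark eggs.

Start a pilot early, because yields are low. The total to screen equals your target divided by (dark fraction × fraction recovered at blastoderm). Probe zen, dpp and lacZ together.

Missing stripes will not prove zygotic loss, since ftz-lacZ may go undetected without maternal Grh. Unless roughly half the selected embryos stain, validate another marker or tell the reviewer that individual zygotic genotypes are unknown. Show the range of patterns, and check them with an independent allele and deficiency fathers.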